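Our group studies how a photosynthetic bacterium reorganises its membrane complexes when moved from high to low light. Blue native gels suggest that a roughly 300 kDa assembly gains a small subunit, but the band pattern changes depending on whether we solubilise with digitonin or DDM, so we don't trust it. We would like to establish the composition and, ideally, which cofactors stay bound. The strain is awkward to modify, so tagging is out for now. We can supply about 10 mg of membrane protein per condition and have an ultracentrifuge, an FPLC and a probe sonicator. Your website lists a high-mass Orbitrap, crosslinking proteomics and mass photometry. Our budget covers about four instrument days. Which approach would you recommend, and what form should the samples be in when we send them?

I'd try native MS directly from sonicated membrane vesicles on the Orbitrap. It needs neither detergent nor tags, and can reveal both subunits and bound cofactors. Release from membranes is not guaranteed, especially for deeply embedded complexes, and can strip loose partners, so start with a pilot.

Enrich the photosynthetic membranes on a sucrose gradient, wash out the sucrose, and send concentrated, detergent-free aliquots, snap-frozen on dry ice. Aim for 5 to 10 mg/mL, ideally from three cultures per condition. Work in dim light and include absorbance spectra. Exchange into 200 to 500 mM ammonium acetate and sonication are best done just before spraying. In the pilot, we'd spray with and without 5% (v/v) glycerol, which steadies the spray and aids release by mild supercharging, though very protein-rich membranes may not need it.

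Spend one day on the pilot, two comparing conditions and fragmenting the complex, and one on crosslinking proteomics. For that, reserve about 1 mg per condition in HEPES, avoiding Tris and ammonium salts. Crosslinking intact membranes tests the subunit's association independently, though it won't identify cofactors. Include your excised blue native bands to identify candidates, and confirm pigments by extraction and HPLC.

If the vesicles give nothing, purify the assembly by size exclusion in a mild detergent such as GDN for native MS, using the crosslinks to check for losses. Keep a third of your material for this. Mass photometry is useful for checking that purified sample, but is unlikely to resolve one small subunit on 300 kDa.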